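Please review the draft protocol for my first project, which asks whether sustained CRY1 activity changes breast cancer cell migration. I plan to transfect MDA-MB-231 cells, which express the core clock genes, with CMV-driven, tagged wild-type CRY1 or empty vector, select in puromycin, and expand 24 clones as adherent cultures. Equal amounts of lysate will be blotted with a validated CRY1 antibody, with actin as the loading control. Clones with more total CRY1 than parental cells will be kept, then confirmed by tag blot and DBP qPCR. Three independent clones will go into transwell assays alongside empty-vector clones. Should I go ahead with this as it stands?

Let's start with the plasmid. Puromycin selects for the resistance gene, so some of our 24 clones will have broken or silenced the CRY1 cassette, but the tag blot will keep those out of the migration assay. The tag could impair the protein, which the DBP qPCR should reveal. Integration sites and clonal variation can also affect migration, and three independent clones against empty-vector clones are a reasonable first defence.

Now we have a clone making functional tagged CRY1. The protein enters the nucleus and represses CLOCK–BMAL1, whose targets include DBP, the PER genes and CRY1 itself. These cells express the core clock genes, so we should expect endogenous CRY1 to fall as the transgene product rises. Lower PER levels may also leave CRY1 less protected from degradation. We could therefore have a clone in which feedback-regulated CRY1 has largely been replaced by continuously transcribed CRY1, with little change in the total.

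When that lysate reaches the first blot, the antibody detects both forms, and our rule adds them together even if the tag separates the bands. The clone looks parental and is discarded before either confirmation step, although it may have just the sustained activity we want. Neither antibody validation nor equal loading helps, because the measurement itself is correct.

Could CMV simply overwhelm the compensation? In some clones it probably will, but stable expression varies widely, and we cannot count on three such clones among 24. Those that pass would also be biased towards the highest doses, where nonphysiological effects are more likely.

As drafted, the screen risks throwing away useful clones and making a successful transfection look like a failure, so we should change it before going ahead. We screen all 24 by tag blot first, then choose among the positives by reduced DBP relative to empty-vector clones harvested in parallel. Total CRY1 becomes a description of each clone, with no role in excluding it, and the transwell assays can follow as planned.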